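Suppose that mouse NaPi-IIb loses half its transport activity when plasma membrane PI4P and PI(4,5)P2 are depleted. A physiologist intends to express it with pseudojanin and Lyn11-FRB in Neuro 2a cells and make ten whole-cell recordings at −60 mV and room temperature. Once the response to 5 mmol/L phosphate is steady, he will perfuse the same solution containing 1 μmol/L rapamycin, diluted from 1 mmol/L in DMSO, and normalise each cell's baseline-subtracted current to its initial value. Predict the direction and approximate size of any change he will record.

Let's draw the chain. Rapamycin links pseudojanin to Lyn11-FRB at the plasma membrane, where its two phosphatase domains remove PI(4,5)P2 and PI4P. NaPi-IIb carries three sodium ions with each divalent phosphate, so at fixed voltage its inward current tracks transport. At 5 mmol/L, phosphate is saturating.

This recruitment method was developed in cultured mammalian cells, with readouts such as ion channel currents. It relies on cells that take up several plasmids, a small cytoplasm through which the enzyme quickly reaches the membrane, and a signal that stays stable for a few minutes. Do we have those here? Neuro 2a cells are small and readily transfected, Lyn11 uses ordinary mammalian lipid anchoring, and recruitment works at room temperature. Our transporter current will be smaller than a typical channel current, perhaps tens of picoamperes, so leak drift or rundown deserves thought. But it would have to approach half the phosphate response within a couple of minutes to mimic or mask the effect. Starting from a steady response with a good seal, that is unlikely.

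What about the solvent? We dilute a thousandfold, giving 0.1% DMSO, or about 14 mmol/L. That is usually well tolerated, and DMSO crosses membranes quickly enough to leave little lasting osmotic gradient. We might roughly allow a few percent change, far short of 50%. Rapamycin applied to cells expressing inactive pseudojanin would check both solvent and drug.

We therefore predict that the inward phosphate-dependent current will shrink over tens of seconds to a couple of minutes, reaching about 0.5 of its initial value. A response of −40 pA would become about −20 pA. Incomplete depletion in some cells might leave the mean slightly higher, but he should record roughly a halving, caused by lipid depletion.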